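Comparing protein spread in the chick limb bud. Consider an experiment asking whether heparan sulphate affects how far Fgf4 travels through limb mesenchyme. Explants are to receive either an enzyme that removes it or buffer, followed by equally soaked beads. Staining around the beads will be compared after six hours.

Equal loading does not guarantee equal sources later. In embryonic mouse forebrain pretreated with heparanase, Fgf8 beads lose roughly half their signal within four hours, unlike steady controls. Limb tissue and Fgf4 may behave differently, so check. Fix parallel groups at two or more early times and at six hours. Stain them together, image at one unsaturated exposure, and measure a thin outer band of each bead, less background. Where groups differ beyond explant scatter, report that source and tissue effects cannot be disentangled. Read gradients as evidence about mesenchyme only where bead signals agree.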